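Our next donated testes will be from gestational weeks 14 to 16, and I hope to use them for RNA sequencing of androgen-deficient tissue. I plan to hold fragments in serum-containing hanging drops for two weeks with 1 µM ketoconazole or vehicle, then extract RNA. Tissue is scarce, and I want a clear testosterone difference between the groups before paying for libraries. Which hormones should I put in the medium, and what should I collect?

Use insulin-transferrin-selenium at 1×, but put no hCG or LH in the common medium. Boosting the controls with hCG sounds like a way to widen the difference. However, it stimulates the treated fragments too and can erase the gap, so you could end up sequencing tissue that was never short of androgen. Unstimulated testes at your ages release enough testosterone to make inhibition measurable.

Set aside a few fragments per fetus for 1 IU/mL hCG alone, as proof of responsiveness. Divide the rest between vehicle and ketoconazole, with 0.1% DMSO in each. Every 48 hours, exchange the whole 40 µL drop and freeze what you remove, building one 14-day pool for each fragment.

Have testosterone and androstenedione measured by LC-MS/MS. Calculate 100 × (1 − treated/matched vehicle mean) within each fetus and use a paired test. A testosterone reduction of a third or a little more is realistic, so a quiet transcriptome would not rule out androgen dependence.

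Not every laboratory sees the same pattern, and support for the masking effect is limited. Order libraries only after your own pools confirm suppression.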